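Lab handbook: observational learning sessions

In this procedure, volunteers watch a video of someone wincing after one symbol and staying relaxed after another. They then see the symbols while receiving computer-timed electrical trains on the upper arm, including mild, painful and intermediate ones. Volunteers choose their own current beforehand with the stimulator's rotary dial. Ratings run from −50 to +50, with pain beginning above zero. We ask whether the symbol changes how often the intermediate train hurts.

1. Show a neutral symbol and have the volunteer dial five pulses to −5 or lower. A level chosen at threshold is likely to be too painful once it arrives unpredictably among stronger trains.
2. Use one pulse for mild trains, seven for painful trains and at most three for intermediate trains. Do not assume this leaves a margin, because the extra pain at test can outweigh both reductions.
3. Pilot the complete session, aiming for half the intermediate ratings above zero, averaged over symbols. This is the essential check, since a slight overshoot makes most trials painful and its size is unknown for this design.
4. If too many hurt, try two pulses or a target of −10. Neither is established, so pilot again and extend the painful train if needed.
5. Reset the current between blocks, logging it with mean ratings and proportion painful. Resetting follows drift but preserves the bias. A volunteer who dials higher and also rates higher may be overcorrecting.
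6. Give both symbols identical intermediate trains and compare them within each person, because the overall pain rate also depends on calibration.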